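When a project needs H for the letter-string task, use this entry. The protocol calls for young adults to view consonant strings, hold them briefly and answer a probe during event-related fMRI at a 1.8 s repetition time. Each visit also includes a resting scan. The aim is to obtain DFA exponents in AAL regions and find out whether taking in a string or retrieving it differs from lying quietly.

Each phase supplies only a few volumes per trial, so its series is assembled from many trials. In this kind of task, assembly generally raises H above the intact run's value. Segmenting and shuffling lowers resting H slightly, and together these remove most of the gap.

1. Average preprocessed BOLD by region, so that local effects remain visible.
2. Join 10 s segments from each phase's onsets in order. Start with sixty, about 400 points, for adequate length.
3. Shuffle an equal length of rest in nonoverlapping 10 s segments. This matters most, because a difference from an intact scan cannot be read as cognitive. Order and gaps still differ, so some bias may remain.
4. Apply quadratic DFA, with windows from both ends to use every point.
5. Average fluctuation functions across sessions per region and condition. Fit log-log slopes over identical small scales to keep them comparable.
6. Model phase with regions as random effects, and inspect profiles, because visual and motor regions stay well below rest during verbal encoding.
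7. Report each phase against shuffled rest, globally and regionally, as a difference between conditions.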